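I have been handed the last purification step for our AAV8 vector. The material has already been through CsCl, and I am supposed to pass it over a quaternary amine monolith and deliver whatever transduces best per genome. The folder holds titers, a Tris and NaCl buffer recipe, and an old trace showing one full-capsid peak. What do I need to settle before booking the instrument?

My first thought is to shave the tail, but that recipe lacks magnesium. Full capsids with their VP1 N-terminus outside survive CsCl and would mostly hide within my peak. I need selectivity first, so I will add 10 mM MgCl₂ to both gradient buffers. I cannot assume that 2 mM works for AAV8. Then I will leave the resolved late peak out and neutralize my pool promptly. Those particles seem less potent, but the evidence is slim, so I will test both fractions across matched genome doses and expect only a small improvement.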